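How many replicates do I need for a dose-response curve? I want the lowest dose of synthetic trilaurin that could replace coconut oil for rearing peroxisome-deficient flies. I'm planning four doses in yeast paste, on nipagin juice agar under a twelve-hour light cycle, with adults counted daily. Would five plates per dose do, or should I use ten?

Replication reduces noise, but your whole curve rests on a medium that can strain what is already faulty in these animals. If that strain combines with a treatment's side effects, extra plates just measure the cancelled benefit more precisely.

Nipagin has mitochondrial toxicity, and in this mutant it can mask trilaurin's rescue even though coconut oil works. Overloaded mitochondria are only the suspected reason. You might get a flat curve and decide that no dose is useful.

Spend your ten plates as five with nipagin and five without, each freshly poured and holding 25 first-instar larvae. Do that for every dose, for zero supplement and for 5% coconut oil, with healthy larvae in parallel, and record microbial growth. Calculate gains over zero supplement within each medium, and compare them before writing off trilaurin. Then let the variation between plates tell you whether five is enough.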